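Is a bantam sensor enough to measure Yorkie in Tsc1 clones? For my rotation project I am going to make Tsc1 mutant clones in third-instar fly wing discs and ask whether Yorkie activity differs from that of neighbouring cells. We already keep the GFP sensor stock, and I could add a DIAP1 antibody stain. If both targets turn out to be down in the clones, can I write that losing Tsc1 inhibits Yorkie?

The usual practice is to treat two falling targets as good evidence of Yorkie inhibition, but it fails here because high TOR lowers both of these without a detectable change in Yorkie transcriptional reporters. Tsc1 loss raises TOR, so expect weaker DIAP1 and less bantam activity, meaning a brighter sensor. Yorkie even stays bound at bantam under high TOR. The likely explanation is that TOR is bypassing it.

Put fj-lacZ and, separately, the diap1 enhancer reporter 2B2C-lacZ into your crosses. Image each together with DIAP1 or the sensor in the same discs. Alongside, make Yorkie RNAi clones, matching temperature and clone age. A MARCM setup lets you use one driver for both, provided the clone marker is not GFP when you use the sensor.

Ignore any reporter that fails to drop with the RNAi. If the remaining ones drop in Tsc1 clones, that points to reduced Yorkie output. If they hold steady, as I would expect, write that Tsc1 loss lowers DIAP1 and bantam activity with no detectable change in Yorkie reporters.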